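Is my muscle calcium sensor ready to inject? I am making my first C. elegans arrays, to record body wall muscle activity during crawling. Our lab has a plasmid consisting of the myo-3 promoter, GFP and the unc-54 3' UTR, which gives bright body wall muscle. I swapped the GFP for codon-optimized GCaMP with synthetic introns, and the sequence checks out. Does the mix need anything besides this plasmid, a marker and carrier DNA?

Your parent plasmid already lights up the target muscle with only GFP between the promoter and the UTR. That shows those regulatory regions are sufficient, and your swap removed no native myo-3 introns. Go ahead with the mix you describe.

Extra DNA is worth considering when a pattern is known only from a reporter containing the whole genomic gene and you then discard the gene body. With glb-12, for instance, the flanks need native introns to express in the somatic gonad, and synthetic introns are no replacement. There you would add the introns as short PCR fragments at 2–6 ng/µL apiece. You have nothing of that kind to restore.

Try the sensor at 50 ng/µL with myo-2p::mCherry at 2.5 ng/µL, and bring the total to your lab's normal level with carrier. Keep several independent lines, and check body wall muscle in ten or more animals, remembering that GCaMP is dim at rest. Expect some mosaicism, and record from worms that crawl normally and clearly express in the muscles you want.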